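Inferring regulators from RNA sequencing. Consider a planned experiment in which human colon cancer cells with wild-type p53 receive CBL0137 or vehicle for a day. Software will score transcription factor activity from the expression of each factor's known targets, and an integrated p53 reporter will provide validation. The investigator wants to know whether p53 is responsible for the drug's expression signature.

An activity score shows that a factor's usual targets have changed, without identifying what changed them. CBL0137, an intercalator that destabilizes nucleosomes, induces p53 targets largely without p53, although some retain partial dependence. Nucleosome loss could act directly on promoters where polymerase is paused. The drug also activates an integrated reporter in cells lacking p53, so the proposed validation shares the weakness of the score.

Because the picture varies from one laboratory to another, dependence should be tested in the line under study. Prepare a pool of verified TP53-knockout clones. Treat it and the parental line for 24 hours with vehicle, a finely graded CBL0137 series, and etoposide. Confirm that etoposide induces the reporter and several targets only in parental cells, then sequence both genotypes. Compare absolute increases as well as ratios, since knockout can lower baselines sharply.

For this experiment, budget for libraries from both genotypes, assign to p53 the genes whose induction is lost, and list those still induced as having a p53-independent component.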